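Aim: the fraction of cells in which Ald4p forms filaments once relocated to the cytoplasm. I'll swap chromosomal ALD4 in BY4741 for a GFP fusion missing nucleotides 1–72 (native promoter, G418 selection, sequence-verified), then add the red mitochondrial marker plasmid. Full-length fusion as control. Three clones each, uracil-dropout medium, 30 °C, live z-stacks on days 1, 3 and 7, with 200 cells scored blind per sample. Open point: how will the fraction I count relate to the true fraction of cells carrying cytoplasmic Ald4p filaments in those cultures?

Overexpression could create assemblies, but this is a single chromosomal copy under its native promoter. Substantial excess would require a large change in translation or stability, and moving the protein from mitochondria into the much larger cytosol tends to dilute it. An abundance artefact is therefore unlikely.

Deleting nucleotides 1–72 removes the original start codon along with the targeting sequence, so translation needs a supplied or nearby in-frame ATG. That can be read from the verified sequence, and cytoplasmic fluorescence will confirm expression. The red marker, maintained by uracil selection, distinguishes cytoplasmic filaments from any residual mitochondrial signal.

Very short filaments may look like puncta or disappear against diffuse fluorescence. This would matter only if many cells contained nothing larger, whereas Ald4p is abundant, particularly after glucose depletion, and z-stacks capture structures outside a single focal plane.

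The counted fraction should therefore closely track the true fraction carrying resolvable cytoplasmic Ald4p-GFP filaments on each day, with perhaps a slight undercount. Sampling error for 200 cells is at most about 3.5 percentage points (one standard error) per sample. The plan can proceed, with puncta scored separately and visibly dead cells excluded consistently, especially on day 7.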